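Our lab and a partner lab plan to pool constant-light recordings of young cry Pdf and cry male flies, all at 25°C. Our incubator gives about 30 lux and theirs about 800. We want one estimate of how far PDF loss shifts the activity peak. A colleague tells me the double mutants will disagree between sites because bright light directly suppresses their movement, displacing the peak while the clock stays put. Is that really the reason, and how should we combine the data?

That explanation, called masking, is possible but has not been demonstrated. The disagreement itself is something to expect. Between 30 and 1,000 lux, the cry Pdf peak moves about half a day, mostly by 300 lux. You could see a delay of around six hours while your partners see a similar apparent advance, and a pooled figure would describe neither. Controls move less than an hour, so agreement between your cry groups cannot justify pooling.

1. Share one pair of background-matched stocks, so both sites test the same flies.
2. Use the same lamp type, and measure lux and irradiance at tube level in both labs.
3. Have each lab run both 30 and 1,000 lux, with about 30 young males per genotype and intensity, side by side at 25°C. This matters most, as it separates lighting from site. Where the genotype difference changes, add 100 and 300 lux.
4. Agree on six days of 12:12 light-dark, nine days of constant light, and a common time zero.
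5. Extract each fly's fitted cosine peak on day two. Double-mutant rhythms tend to die away after four or five cycles.
6. Calculate circular means for groups with clustered peaks, leaving the others unassigned. Within each site and intensity, wrap mutant minus control as ((difference + 12) mod 24) − 12. Call a result near twelve hours neither an advance nor a delay.
7. Summarize rhythmicity and period for days three to nine. At 300 lux, expect more than half the double mutants to be arrhythmic and the remainder to run about two hours shorter than controls.

To say anything about the clock, first measure PER amplitude and nuclear versus cytoplasmic localization in pacemaker neurons around the cycle. For the joint activity analysis, combine only recordings made at matching intensities, keep site as a factor, and publish one timing difference per intensity.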